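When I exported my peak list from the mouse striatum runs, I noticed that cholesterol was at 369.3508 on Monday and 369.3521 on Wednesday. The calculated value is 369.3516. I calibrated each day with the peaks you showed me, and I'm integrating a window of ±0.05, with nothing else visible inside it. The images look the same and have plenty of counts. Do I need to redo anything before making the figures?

No, there's nothing to redo. Monday's value is 2.2 ppm below the calculated mass and Wednesday's is 1.4 ppm above it, which is very good agreement for ToF-SIMS and ordinary scatter between calibrations. The 0.0013 difference is tiny beside your ±0.05 window, so you're integrating essentially the same signal on both days.

Go ahead with the figures, using that window and the same normalisation and colour scale for any panels you want to compare. Label the peak as cholesterol [M+H-H2O]+ at m/z 369.35, and give the window in the methods, noting that the measured mass was within 3 ppm of the calculated value.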